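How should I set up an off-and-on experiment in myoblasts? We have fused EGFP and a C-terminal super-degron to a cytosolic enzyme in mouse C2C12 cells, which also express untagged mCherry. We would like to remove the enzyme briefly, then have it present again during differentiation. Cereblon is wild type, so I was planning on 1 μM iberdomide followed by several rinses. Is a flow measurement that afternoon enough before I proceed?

Start with 10 nM for about 6 h, because the concentration going in largely decides whether the protein stays back afterwards. With tagged EGFP in mouse cells, that is enough for nearly maximal degradation speed, even with native cereblon. Expect around 70% of baseline within 3 h of washout, persisting into the next day. After 100 nM or more, expect a temporary rise at 3 h and a decline by 6 h. Your afternoon measurement could catch just that rise. A second wash does not cure this, and heavier washing is untested.

These expectations apply to the EGFP reporter, so check your fusion in myoblasts. Some targets, such as membrane-bound PD-1, barely degrade without the humanizing I391V change in cereblon.

Take 1, 3, 10 and 30 nM through treatment and washout, alongside washed vehicle and continuous-drug controls. Read before treatment and 0, 3, 6 and 24 h after rinsing. Gate on mCherry, compute (EGFP − background)/mCherry from geometric means, and normalize to vehicle. Use the smallest dose that removes enough enzyme without a drop after 3 h.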